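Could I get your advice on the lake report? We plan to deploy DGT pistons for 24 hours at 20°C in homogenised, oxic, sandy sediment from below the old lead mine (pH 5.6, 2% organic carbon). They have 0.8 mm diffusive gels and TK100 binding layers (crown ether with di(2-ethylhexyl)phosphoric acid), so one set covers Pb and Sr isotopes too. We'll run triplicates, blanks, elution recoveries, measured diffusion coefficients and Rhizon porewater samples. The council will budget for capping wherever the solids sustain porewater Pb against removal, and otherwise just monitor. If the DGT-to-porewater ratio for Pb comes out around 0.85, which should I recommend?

A ratio of 0.85 would normally indicate strong resupply from the solids. With your gel thickness and a 24-hour deployment, diffusion through porewater alone would give something nearer 0.1. Before turning that into a capping budget, though, I would ask whether anything else could raise it.

Oxidation of sulphides during handling is an unlikely explanation because the sediment is already oxic. Organic complexes collected by the Rhizons diffuse more slowly than free lead, so they would tend to lower the ratio. Competition for the binding layer would also lower it. Homogenising does disturb the sediment, but both measurements see the same material.

The binding chemistry is harder to dismiss. Di(2-ethylhexyl)phosphoric acid is a cation exchanger that, in its acid form, releases protons as it takes up metals, including calcium and other ions far more abundant than lead. Those protons can diffuse back through the gel into the very sediment being sampled. Sand at pH 5.6 has little bicarbonate and probably no carbonate reserve, and 2% organic carbon offers only modest buffering. Lead sorption is steeply dependent on pH in this range, so a drop of a few tenths could release appreciably more lead beside the window. The Rhizons would still report unacidified porewater. Partial resupply could then look like nearly complete resupply, because the sampler is leaching the solids as well as removing dissolved lead. Blanks, recoveries and diffusion coefficients measured in solution would not reveal this, and all three replicates would share it.

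I would therefore recommend neither option from that number alone. Add triplicate pistons with sodium-form Chelex, using the same gels, sediment and timing, and base the decision on their lead ratio, keeping TK100 for the isotopes. Recommend capping if Chelex also gives a ratio near 0.85, and monitoring if it shows the porewater being substantially depleted. Your sediment may well sustain lead on its own, but I consider the acidification risk too plausible to leave beneath a spending decision.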